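The oil-mist assay is meant to rank bacteria by surfactant activity. You spray a plate and measure the halo around each colony. But halos also reflect how far the molecules travel, so a strain with a weaker extract can have the wider ring, probably because its surfactant is more soluble. When two things raise a score, the winner may just have more of the wrong one.

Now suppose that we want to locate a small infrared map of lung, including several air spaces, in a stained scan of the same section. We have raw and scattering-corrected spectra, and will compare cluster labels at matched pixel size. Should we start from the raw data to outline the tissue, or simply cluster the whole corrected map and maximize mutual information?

Our candidate windows, like those strains, vary in a second respect that can earn points. For halo width, read mutual information, and for mobility, read empty space. The score rewards any consistent pairing, including tissue with glass. Windows mixing the two can therefore beat the true location, and you would attach your spectra to the wrong histology.

So take the first route, but don't stop at giving background its own class, because the pull survives that. The microbiologist needs a second assay, whereas we can repair our score.

Threshold the raw integrated absorbance, since correction makes empty pixels appear to absorb. Mark near-white pixels in the stain after subtracting the glass colour, and cluster both foregrounds. Then maximize restricted mutual information, which adds m·log(1−α) + b·log(1 + αm/b) to the ordinary score. Here m is the fraction empty in just one image and b the fraction empty in both, with the b term omitted when b is zero. Start α at 0.25, so that tissue on glass pays a modest price while tissue clusters pair freely.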